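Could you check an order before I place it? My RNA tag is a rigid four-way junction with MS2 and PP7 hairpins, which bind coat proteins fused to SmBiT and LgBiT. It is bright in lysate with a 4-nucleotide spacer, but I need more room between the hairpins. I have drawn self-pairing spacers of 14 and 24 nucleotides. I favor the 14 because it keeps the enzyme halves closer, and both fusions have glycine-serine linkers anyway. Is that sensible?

I would favor the 24. Your spacer supplies both strands of its helix, so it takes two added nucleotides to make one base pair, and the usual 33 degrees of twist applies per pair.

Fold each complete tag and count the pairs gained over your bright design. The 14 should gain five, giving 165 degrees and, at 0.28 nm per pair, 1.4 nm. That is nearly a half turn, which can drop the signal to background even with flexible linkers. The 24 should gain ten, giving 330 degrees and 2.8 nm. Its hairpins return to roughly their original orientation, so the extra distance should only dim it.

Junction geometry makes these angles approximate, and the evidence comes from one scaffold family. Check by ordering spacers from 4 to 28 nucleotides in steps of two. Titrate the RNA, because an excess separates the halves onto different molecules, then compare fold change over reporter without RNA at matched amounts. A trough followed by a rebound supports an orientation effect, whereas distance alone predicts a steady decline. Check any dark design for misfolding.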